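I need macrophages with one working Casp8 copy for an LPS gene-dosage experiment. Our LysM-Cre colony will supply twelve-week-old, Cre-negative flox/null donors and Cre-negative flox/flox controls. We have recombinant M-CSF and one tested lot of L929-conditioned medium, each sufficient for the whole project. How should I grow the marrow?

**Best answer:** Batch variation is the usual objection to conditioned medium, but your single lot covers everything.

Expanding mutant cells can enrich those that evade the defect, as when yeast library knockouts grow hardier, probably through compensating mutations. That requires fitter variants to select. In flox/null marrow with LysM-Cre, a single excision may kill progenitors and leave escapers. Your donors have no Cre, so every cell keeps its one working copy.

People wanting full deletion can use flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF without necroptosis rescue, though mixed results mean you should verify deletion if you ever try it. For this job, grow both genotypes in your usual L929 medium, replate on day 6, and stimulate on day 7.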